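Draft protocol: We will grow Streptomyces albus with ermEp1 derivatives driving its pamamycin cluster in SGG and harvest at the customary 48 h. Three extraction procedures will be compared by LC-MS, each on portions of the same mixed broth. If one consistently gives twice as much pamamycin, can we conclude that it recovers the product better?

Comments: Several candidates share an inherited setting, which can penalise those it suits least. Lymphatic cells, for instance, form poor tubes in a serum-free medium devised for blood vessel cells, although they do well with suitable additives.

For harvest time to bias a ranking this way, the candidates must follow different production schedules. Strains can, since ermEp1 replacements may defer onset from roughly 12 to 24 h and sustain production for days, leaving them underrated beside their parent.

Your candidates are extractions of one broth, so all begin with the same amount of product, whenever it was made. A reproducible doubling, with the LC-MS response calibrated in each type of extract, would mean better recovery from that broth. Proceed as drafted.

1. Harvest at 48 h and mix.
2. Extract equal portions by each procedure.
3. Quantify pamamycin per volume of broth, and choose the highest recovery.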